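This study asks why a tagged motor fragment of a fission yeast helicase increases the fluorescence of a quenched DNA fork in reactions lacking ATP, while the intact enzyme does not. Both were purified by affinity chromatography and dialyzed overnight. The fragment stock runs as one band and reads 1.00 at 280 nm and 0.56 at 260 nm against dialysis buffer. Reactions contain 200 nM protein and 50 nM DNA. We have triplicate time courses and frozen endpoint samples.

The fragment's A260/A280 is 0.56, as expected for clean protein. Truncated cores can apparently retain enough nucleotide through overnight dialysis to mimic ATP independence, and a ratio near 1 would have called for further dialysis and a repeat assay. This stock shows no excess absorbance at 260 nm, so the analysis will proceed directly to the usual explanations.

1. We will subtract the protein-free trace, normalize to fully separated strands, and report initial rates with their variation across replicates.
2. We will run deproteinized endpoints on native and denaturing gels. Shortened labeled strands will indicate a nuclease, whereas intact released strands will indicate true separation.
3. We will titrate the fragment and measure its binding to single-strand DNA. Separation that tracks binding and needs at least stoichiometric protein will favor passive melting.
4. We will purify a Walker A lysine-to-alanine fragment and an empty-vector preparation identically. Activity in the mutant will argue against motor involvement, and activity in the empty-vector sample will point to a host contaminant.

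We will describe the signal as strand separation only if the gels confirm it.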